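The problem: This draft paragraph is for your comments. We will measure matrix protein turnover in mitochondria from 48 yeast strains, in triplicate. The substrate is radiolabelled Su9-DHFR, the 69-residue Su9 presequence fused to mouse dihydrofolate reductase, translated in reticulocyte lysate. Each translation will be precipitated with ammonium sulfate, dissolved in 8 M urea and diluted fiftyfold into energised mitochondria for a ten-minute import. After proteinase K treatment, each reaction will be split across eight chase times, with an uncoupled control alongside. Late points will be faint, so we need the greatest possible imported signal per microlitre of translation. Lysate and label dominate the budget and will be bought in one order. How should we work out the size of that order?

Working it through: The arithmetic starts with 48 strains in triplicate, giving 144 imports and 1,152 chase samples. One uncoupled aliquot per import brings the total to 1,296 aliquots. The unknown is how much translation each aliquot needs, and that depends on the preparation method.

Urea carryover is unlikely to be limiting, since fiftyfold dilution leaves only 0.16 M. Surface-bound precursor is addressed by proteinase K and the uncoupled control, although folded DHFR resists protease and the mature-sized band must be read against that control. Neither issue greatly changes the order.

The costly assumption is that denaturation increases imported signal per microlitre of starting translation. It does accelerate import when unfolding is the slow step, as with DHFR behind a short presequence. However, there is experimental evidence, though limited, that a presequence as long as 69 residues can span both membranes and engage matrix Hsp70 while DHFR is still folded outside. The motor then unfolds it efficiently, and Su9-DHFR imports well straight from lysate.

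Urea may therefore offer little gain over ten minutes, while its costs remain. Precipitation and redissolution lose material, diluted precursor can aggregate or refold, and the fiftyfold dilution restricts loading to 2% of the reaction. Precipitation does concentrate the precursor, and denaturation could still improve the initial rate, but neither guarantees a better yield from the original lysate. Untreated translation seems more likely to match or beat the drafted method. It should also serve the turnover question, because either form crosses the membranes unfolded and refolds inside.

The order should be sized from a small pilot using borrowed or existing reagents. One translation should be divided equally between direct import and the urea procedure, then carried through the full chase in wild type and a strain expected to import poorly. The measure is protected mature signal per microlitre of original translation. Direct addition should be adopted unless urea clearly wins. The purchase is then 1,296 times the volume giving a quantifiable final point, plus about a quarter for repeats, with label scaled to match and allowance for decay.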